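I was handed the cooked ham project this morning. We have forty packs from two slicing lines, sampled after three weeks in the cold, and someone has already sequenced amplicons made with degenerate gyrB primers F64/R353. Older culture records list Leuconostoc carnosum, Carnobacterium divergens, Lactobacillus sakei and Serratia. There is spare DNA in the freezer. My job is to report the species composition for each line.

My first instinct is to keep only gyrB matches, since one single-copy gene sounds tidy. But most of these organisms are Firmicutes, where the primers also copy parE. That paralogue gives about 70–95% of Carnobacterium reads and most Leuconostoc reads. I would lose the bulk of both, while keeping most L. sakei and all Serratia.

So I need labelled, amplicon-length references for both genes from several genomes per species. I'll assign against them together, taking cutoffs from distances within and between species. Then I'll add each species' gyrB and parE reads and divide by the sample's total for both genes.

Am I counting twice? The two products share the reads very unevenly, and their sum is not expected to inflate these species, so I won't halve it. Only for lineage counts will I keep the genes apart.

I'll check that each species' parE fraction stays similar between packs. Support for pooling is still limited, so I'll run a mock community and 16S on some spare DNA, and call my figures semiquantitative.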